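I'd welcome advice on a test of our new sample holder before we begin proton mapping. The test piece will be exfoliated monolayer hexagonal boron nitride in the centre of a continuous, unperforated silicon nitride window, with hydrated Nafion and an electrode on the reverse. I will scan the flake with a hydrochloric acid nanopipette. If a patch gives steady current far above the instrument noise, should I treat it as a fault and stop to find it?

Yes, treat it as a fault and look for leakage or damage. Current over supported monolayer boron nitride deserves a different reading when a wrinkle links the spot to a Nafion-backed hole, even one outside the scan, because some such wrinkles carry proton current over the nitride. Your window has no holes. A wrinkle therefore has no opening to lead to, and intact nitride separates the whole flake from the Nafion.

Run the test in the ordinary way. Average the settled end of each dwell so that charging does not count as steady current, and use the supported readings as your baseline. Rescan any active patch, then land at several distant points.

If the current stays at one location, inspect the window there for a crack or pinhole, and replace the chip if it is damaged. If it appears everywhere, check for liquid or Nafion bridging the chip edge and for electrical leakage in the holder, then clean and reseal it. If the whole scan stays within the noise, move on to your real devices.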